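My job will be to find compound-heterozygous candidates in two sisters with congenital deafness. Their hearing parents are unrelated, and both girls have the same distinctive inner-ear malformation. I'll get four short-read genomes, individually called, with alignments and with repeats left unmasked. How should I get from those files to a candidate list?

Deafness has so many causes that the sisters might have different ones, but their matching malformation makes that unlikely.

What matters more is which conditions I make absolute, since real cases that measure badly will fail them without my ever knowing. Microbiologists lose true binders from sorted bacteria by insisting that each also be detected in the unsorted mixture.

I'd be doing likewise by insisting that each allele be detected in a parent. Beside a repeat, a carrier can be called homozygous reference, and I'd wrongly report no candidate.

So the girls define my list: any gene at all where they share two rare heterozygous coding or splice-region variants. Parental calls come second, for phasing and ranking. If a variant seems to come from nobody, I'll compare alternate read counts, depth, strands and neighbouring indels in all four alignments before deciding. Poorly covered sites stay on the list, and the surviving pairs go to Sanger sequencing.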